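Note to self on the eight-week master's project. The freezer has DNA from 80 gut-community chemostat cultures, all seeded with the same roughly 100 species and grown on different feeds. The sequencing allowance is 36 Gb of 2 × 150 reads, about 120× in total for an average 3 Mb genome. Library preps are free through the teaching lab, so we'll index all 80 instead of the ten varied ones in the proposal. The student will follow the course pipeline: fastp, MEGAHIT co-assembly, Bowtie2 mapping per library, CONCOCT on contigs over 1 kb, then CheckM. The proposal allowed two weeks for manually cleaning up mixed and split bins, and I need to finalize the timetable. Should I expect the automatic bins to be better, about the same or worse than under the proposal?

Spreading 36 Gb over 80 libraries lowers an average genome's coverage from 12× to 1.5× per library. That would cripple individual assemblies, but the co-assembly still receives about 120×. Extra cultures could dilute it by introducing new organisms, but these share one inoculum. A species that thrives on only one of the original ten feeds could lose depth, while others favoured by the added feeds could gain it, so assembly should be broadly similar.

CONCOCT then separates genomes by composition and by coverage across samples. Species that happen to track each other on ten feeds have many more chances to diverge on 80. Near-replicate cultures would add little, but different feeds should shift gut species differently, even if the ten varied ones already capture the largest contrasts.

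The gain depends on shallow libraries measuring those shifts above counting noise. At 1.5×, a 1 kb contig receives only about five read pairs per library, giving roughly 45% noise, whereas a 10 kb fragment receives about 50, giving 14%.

Does the binner know that one of those measurements is three times noisier than the other? CONCOCT fits Gaussian clusters to log-transformed profiles, with no allowance for the number of reads behind each value. A genome's long contigs could therefore form a tight cluster while its short ones scatter into a second cluster or a neighbour's. Rare species are most exposed, because many of their counts will be zero. Ten libraries would cut the two noise figures to about 16% and 5%, leaving less scatter to misread.

This shows a way to get more split and mixed bins, without establishing that it outweighs the extra feeds. The direction comes only from experimental results, and CONCOCT tends to lose accuracy when a fixed budget is divided among many very shallow libraries. Support for that is limited and labs disagree, so the explanation remains suspected and the penalty here could be small.

Expect the automatic bins to be probably worse with 80 libraries. Keep the ten varied cultures at 3.6 Gb each, with a separate coverage profile for each, and leave the two weeks of cleanup in the timetable. Check the forecast before sequencing by passing simulated reads from 100 gut genomes through the course pipeline under both designs and counting the mixed and split bins.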